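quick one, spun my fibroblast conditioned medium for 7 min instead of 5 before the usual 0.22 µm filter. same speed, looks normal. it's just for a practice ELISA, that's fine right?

Yes, that's fine. The spin only pellets cells and debris, and two extra minutes at the same speed won't bring down soluble proteins. Go ahead with your ELISA as usual.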